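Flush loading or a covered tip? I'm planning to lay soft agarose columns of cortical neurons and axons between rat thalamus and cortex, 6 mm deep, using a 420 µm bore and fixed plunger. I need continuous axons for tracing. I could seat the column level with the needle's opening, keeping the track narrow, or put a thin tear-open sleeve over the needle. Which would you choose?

Think about what meets the tissue on the way down. An advancing tube with an open mouth lets soft surroundings press inside, and anything plugging that mouth carries the force.

With flush loading, your graft is the plug, caught between brain and plunger. Its axons can be crumpled before release, so failed tracing could be mistaken for failed integration.

Choose the sleeve. It adds about 150 µm to the track diameter, and its support is limited and qualitative, but your experiment depends on intact axons. Heat-seal snug polyurethane tubing, trim the seal to 0.5 mm, and cut through it three times lengthwise. Confirm in gel that it stays shut going in and opens easily. Cover the loaded needle with a sterile sleeve, lower it fully and lock it. Pull the sleeve up to split the seal, then withdraw both with the plunger held still.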